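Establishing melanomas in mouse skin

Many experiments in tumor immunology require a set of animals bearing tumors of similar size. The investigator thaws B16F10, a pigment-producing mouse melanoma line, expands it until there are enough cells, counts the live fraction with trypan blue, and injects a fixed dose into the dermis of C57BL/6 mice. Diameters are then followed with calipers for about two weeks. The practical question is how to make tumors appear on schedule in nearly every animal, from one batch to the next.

Success depends heavily on how the cells were grown. A black pellet seems natural for a melanoma, but gray-to-white pellets give better tumors. At 80–100% confluence, the cells darken, extend branching processes and become less able to form tumors, probably because they shift toward a differentiated, slower-growing state. They remain alive, so trypan blue gives no warning.

Culture the cells in DMEM with 10% serum, make the first split at 50–60% confluence, and use them after three to five passages. At no passage should they reach 80%, or roughly 6 × 10^6 cells in a 10 cm dish. A dish seeded with 1.5 × 10^6 can get there within a day, so determine the growth rate and expand by adding dishes.

Examine the pellet after every centrifugation. A black culture should be replaced with a fresh thaw, however good its viability. Darkened medium and dendritic cells are supporting signs.

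A pale harvest must also be at least 95% viable, held on ice and used within an hour. Choose mice seven to nine weeks old, omitting any whose shaved skin is gray or black, because growing hair thickens the skin and encourages leakage. Deliver 2 × 10^5 viable cells intradermally. A bleb that fails to move with tugged skin lies too deep.

By day 4, most tumors should be 2–4 mm wide, with over 90% of animals above 2 mm. A shortfall calls for reviewing color, density, counts, viability and depth. Tumors below 2 mm seldom pass 5 mm by day 12, so exclude them under a preset rule before allocating treatments. Group sizes should accommodate a day 12 range of about 5–15 mm.

The evidence on color comes from a single laboratory and does not establish that melanin is the cause or that the change is permanent. With other media or sublines, use a sparse culture as the reference and relate color to tumor size before rejecting batches.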